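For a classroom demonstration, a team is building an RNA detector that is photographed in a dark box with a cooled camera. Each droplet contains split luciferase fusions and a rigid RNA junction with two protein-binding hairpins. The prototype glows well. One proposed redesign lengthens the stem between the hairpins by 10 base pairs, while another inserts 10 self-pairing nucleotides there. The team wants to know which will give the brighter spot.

After background subtraction, unsaturated pixel intensity tracks the amount of assembled luciferase. Assembly depends on how the RNA presents the halves, so a camera sees the same geometric effects as a luminometer.

Let p be the number of base pairs added to the prototype. Helical geometry gives a rotation near 33p degrees and an extension near 0.28p nm.

The first redesign is already specified in pairs, so p is 10. It moves one half 2.8 nm outward and carries it 330 degrees around, almost back to its original direction. In the second, ten nucleotides must furnish both strands, so p is 5. That gives only 1.4 nm, but a turn of 165 degrees.

Facing the wrong way can prevent assembly even with flexible protein tethers, whereas added separation in the right orientation merely reduces it. The larger redesign should therefore glow moderately, and the compact one may be invisible.

These estimates rest on a single scaffold family. Check the predicted folds, then photograph a series from zero to at least ten added pairs with equal RNA and exposure.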